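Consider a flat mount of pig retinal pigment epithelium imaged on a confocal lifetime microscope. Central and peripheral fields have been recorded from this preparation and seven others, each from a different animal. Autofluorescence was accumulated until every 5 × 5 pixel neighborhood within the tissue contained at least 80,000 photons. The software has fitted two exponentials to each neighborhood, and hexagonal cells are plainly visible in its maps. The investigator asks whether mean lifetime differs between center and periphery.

Such data arise by timing detected photons relative to repeated laser pulses and sorting the delays into a histogram. Late bins fill most slowly. In a living eye, where exposure is restricted, they may remain nearly empty. This may explain why small-neighborhood fits of dim recordings can give shorter lifetimes than fits to all the photons from a cell. Laboratories do not uniformly find that offset, and readers with sparse data should check by fitting both ways.

The deciding fact for these flat mounts is the 80,000 photons behind each fit. The slow decay is already well represented, so pooling by cell offers little for a regional average. The existing maps are the appropriate starting point.

Inspect the residuals as usual, and exclude folds and tears. Calculate the amplitude-weighted lifetime, τm = (A₁τ₁ + A₂τ₂)/(A₁ + A₂), and average it within each region. Subtract the central value from the peripheral value for each animal, then report the mean of the eight paired differences with a confidence interval.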